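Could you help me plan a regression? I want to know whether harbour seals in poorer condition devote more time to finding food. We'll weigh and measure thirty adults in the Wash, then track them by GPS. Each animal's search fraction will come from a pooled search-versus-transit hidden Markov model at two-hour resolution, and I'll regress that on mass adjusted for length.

Settle the response variable first. Your model counts some slow, winding movement as transit. A second search state lifts individuals' labelled search by anything from almost zero to over 40%, which could reorder your seals and alter the slope.

Also fit a pooled model with focused search, broad search and transit, treating both searches as putative foraging. Rerun the regression and map the reassigned intervals. An unchanged conclusion means two states suffice. Otherwise, use three if those intervals are slow and winding, reporting each search type separately, and give both versions if they aren't.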